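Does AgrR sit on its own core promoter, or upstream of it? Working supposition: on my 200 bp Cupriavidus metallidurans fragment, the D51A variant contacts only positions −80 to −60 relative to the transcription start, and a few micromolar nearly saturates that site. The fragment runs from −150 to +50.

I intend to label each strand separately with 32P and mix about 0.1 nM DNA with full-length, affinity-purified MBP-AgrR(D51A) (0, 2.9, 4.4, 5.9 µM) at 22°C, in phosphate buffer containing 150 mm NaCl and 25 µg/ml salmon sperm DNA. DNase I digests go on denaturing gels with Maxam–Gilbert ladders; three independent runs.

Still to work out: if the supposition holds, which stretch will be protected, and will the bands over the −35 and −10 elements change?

Protection should cover about −80 to −60 on both strands, and the bands over the −35 and −10 elements should be unchanged. That would place AgrR(D51A) upstream of the core promoter.

The footprint will probably extend a few bases beyond the contacts, because DNase I needs room to cut. Its edges will be slightly staggered between strands, possibly with hypersensitive bands alongside. Protein greatly exceeds probe and the site is nearly saturated, so all three protein lanes should show similar, strong protection relative to the zero lane.

Could the MBP tag shield the core promoter? The −35 element is roughly 25 bp, or 8 nm, from the site's edge, whereas MBP is roughly 4–6 nm across, and −10 is farther still. A tethered tag might blur the nearest boundary, but is unlikely to cover either element persistently. MBP also has no appreciable DNA affinity, and the salt and competitor DNA discourage weak sticking.

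I'll proceed with the fusion and read the boundaries from the Maxam–Gilbert ladders across the three runs.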